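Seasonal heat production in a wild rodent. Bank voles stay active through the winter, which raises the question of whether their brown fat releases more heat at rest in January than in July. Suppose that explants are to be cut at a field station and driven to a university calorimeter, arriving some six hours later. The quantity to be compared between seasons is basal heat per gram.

An icebox is not automatically protective. Mouse brown fat iced for six hours loses about half its basal heat, even in BIOPS preservation buffer, yet still responds vigorously to isoproterenol. DMEM at 37 °C largely preserves its baseline. Whether voles behave alike is unsettled, so before committing a field season, divide vole tissue between iced and warm DMEM for six hours and measure both beside freshly dissected vole fat. Warm tissue is the likelier match. Transport the samples in whichever condition matches fresh output, moving dissection nearer the instrument if neither does.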